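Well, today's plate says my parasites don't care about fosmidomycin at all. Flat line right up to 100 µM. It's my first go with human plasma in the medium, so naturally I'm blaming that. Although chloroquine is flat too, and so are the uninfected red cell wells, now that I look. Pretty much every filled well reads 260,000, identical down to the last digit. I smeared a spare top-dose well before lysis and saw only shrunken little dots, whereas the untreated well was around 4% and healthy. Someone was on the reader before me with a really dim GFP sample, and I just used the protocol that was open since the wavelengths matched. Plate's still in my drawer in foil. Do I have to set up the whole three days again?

Probably not. Reread the plate you have at lower gain. Identical values down to the last digit, even in uninfected wells, mean the detector is saturated, almost certainly because the gain was turned up for that dim GFP sample. Your smears suggest that the parasites grew well in the plasma and the top dose killed them.

- Open your usual SYBR protocol, or make a copy of this one, with excitation around 485 nm and emission around 530 nm. Check the plate type and top or bottom reading too.
- Make sure the plate is at room temperature, with no bubbles or condensation.
- Run automatic gain adjustment on an untreated infected well, aiming for about 70 to 80% of full scale. If you set it manually, lower it until the brightest wells read roughly 180,000 to 200,000.
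- Read the whole plate at that one gain. Untreated wells should be several times brighter than uninfected ones, and replicates should now differ slightly. Subtract background and check that chloroquine gives its usual curve.

Do it today if you can. The signal generally holds for a day or so in the dark, so if the reader is booked, seal the plate and refrigerate it overnight, or freeze it for a longer wait. The saturated numbers themselves can't be rescued.

If the readings stay pinned at 260,000, check that the new gain was actually applied, or try another reader. If they come into range but infected and uninfected wells look alike, then consider background, either from too much SYBR or from DNA in the plasma or leftover white cells. Compare lysis buffer alone, buffer with plasma medium, and buffer with washed red cells to find the source. Only then would I repeat the assay, with fresh buffer, well-spun plasma or leukocyte-depleted blood as needed.

Once you have a curve, your fosmidomycin IC50 may differ from its usual value. Parasites can salvage plasma lipids, probably geranylgeraniol, that partly bypass the drug's block on isoprenoid synthesis, so use one plasma batch for runs you want to compare.

Save the working settings under your own name so that you don't inherit someone else's gain next time.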